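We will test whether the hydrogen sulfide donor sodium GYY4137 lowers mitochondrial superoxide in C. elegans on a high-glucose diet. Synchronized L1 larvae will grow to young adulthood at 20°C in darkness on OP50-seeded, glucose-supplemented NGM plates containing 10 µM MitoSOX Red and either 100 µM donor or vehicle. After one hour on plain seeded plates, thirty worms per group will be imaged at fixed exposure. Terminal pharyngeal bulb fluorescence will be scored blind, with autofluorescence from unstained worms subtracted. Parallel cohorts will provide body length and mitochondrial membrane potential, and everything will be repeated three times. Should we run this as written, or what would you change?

It helps to follow the dye from the plate to the picture. A bulb's brightness depends on how much MitoSOX reaches it, how much becomes oxidized, and what else glows there. Your unstained worms handle that last contribution, while fixed exposure and blind scoring keep the comparison fair. The hour on plain plates reduces dye in the gut.

Sulfide can affect respiration and growth, so treated worms might look dimmer because they are younger or their mitochondria attract less of this positively charged dye. Your body length and membrane potential cohorts already address those possibilities. You also do not need a normal-diet group simply to ask whether the donor lowers the signal on glucose.

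The harder issue is that dye and donor share a plate with living bacteria for two to three days. MitoSOX can oxidize even in darkness, and worms can take up the fluorescent products ready-made. A donor releasing a reducing agent could change that oxidation, directly or through the bacteria. Treated worms could then be dimmer without any change in their own superoxide. This is a risk, not an established fault, but none of your controls would reveal it, and three repeats would reproduce it. Staining afterward on identical plates removes that shared exposure, and keeping the staining short limits fading of the donor's effect.

Finally, MitoSOX makes two red products with overlapping spectra. Only the hydroxylated one reports superoxide specifically, so ordinary imaging cannot tell less superoxide from less oxidation of other kinds. Chromatography separates them.

Change the staining: grow worms with donor or vehicle without dye, then stain both groups for the same few hours on fresh, donor-free glucose plates before clearing and imaging. Measure 2-hydroxy-mito-ethidium relative to total probe by HPLC before calling any decrease superoxide. I am fairly confident these changes are worthwhile, although interference on the plates is unproven.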